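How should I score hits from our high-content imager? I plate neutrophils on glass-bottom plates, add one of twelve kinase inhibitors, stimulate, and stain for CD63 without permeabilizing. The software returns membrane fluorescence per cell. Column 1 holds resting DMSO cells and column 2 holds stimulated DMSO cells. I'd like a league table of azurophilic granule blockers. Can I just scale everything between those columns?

You will need another run, this time keeping the medium. A microscope sees surface CD63 whichever vesicle delivered it, just as a cytometer does. One inhibitor might stop granule secretion entirely yet leave around half the staining, while another lowers both together. Your table could put them in the wrong order.

Give each compound an unstimulated well too, with the same cell count and incubation. Interfering with kinases can dim resting cells, and scaling to column 1 would credit that as blockade. This is known mainly from knockouts, so compare resting wells to see whether your short treatments do it.

Before staining, chill and spin the plate and collect the medium. Run a myeloperoxidase ELISA, trying a 1:30 to 1:50 dilution first. Include a viability dye when imaging and drop toxic compounds, since dying cells spill the enzyme.

Subtract each compound's unstimulated value from its stimulated value, then compute 100 × (1 − compound rise / DMSO rise). Build the table from myeloperoxidase scores averaged over three or more independent runs, and show the imaging scores beside them.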